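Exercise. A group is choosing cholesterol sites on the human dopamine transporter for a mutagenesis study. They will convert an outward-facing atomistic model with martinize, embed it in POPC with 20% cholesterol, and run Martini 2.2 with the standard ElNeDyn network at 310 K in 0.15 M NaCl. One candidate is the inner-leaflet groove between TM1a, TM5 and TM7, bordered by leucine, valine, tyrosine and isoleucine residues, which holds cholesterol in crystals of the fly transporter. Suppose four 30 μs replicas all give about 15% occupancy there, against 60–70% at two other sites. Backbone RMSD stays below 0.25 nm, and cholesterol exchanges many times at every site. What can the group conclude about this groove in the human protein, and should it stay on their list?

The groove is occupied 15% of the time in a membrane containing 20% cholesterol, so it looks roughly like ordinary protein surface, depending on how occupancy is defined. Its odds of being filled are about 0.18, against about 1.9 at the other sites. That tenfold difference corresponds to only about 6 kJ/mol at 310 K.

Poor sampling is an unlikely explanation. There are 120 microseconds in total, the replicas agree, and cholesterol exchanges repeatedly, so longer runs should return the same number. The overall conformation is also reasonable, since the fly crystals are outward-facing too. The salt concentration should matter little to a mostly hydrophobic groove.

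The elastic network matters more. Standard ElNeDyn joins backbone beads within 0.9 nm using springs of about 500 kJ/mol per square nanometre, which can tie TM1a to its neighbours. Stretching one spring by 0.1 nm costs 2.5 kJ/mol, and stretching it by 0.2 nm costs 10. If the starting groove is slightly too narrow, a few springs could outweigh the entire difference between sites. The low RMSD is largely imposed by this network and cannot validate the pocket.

Those springs hold only backbone beads, though, so what keeps the groove's lining in place? Leucine, valine and isoleucine are single beads with limited reach. Tyrosine is a bulky three-bead ring, and Martini lacks the directional hydrogen bonds that might hold it against the core. It could swing into the membrane and reshape the site without changing backbone RMSD. Every replica would share that tendency, and cholesterol would still exchange freely.

This is a specific risk that the reported checks cannot see. Whether it happened, and how far or in which direction it would move occupancy, cannot be calculated from these numbers. The existing trajectories can answer the first question cheaply.

The group cannot yet conclude that the human groove binds weakly, and it should stay on the list. They should map the atomistic model to beads and compare the lining side chains, especially the tyrosine, with their simulated orientations. If a core-facing ring has turned outward, they should rerun with it restrained in its reference orientation throughout production before ranking the sites. If the lining is intact, the 15% deserves more weight. I am confident about retaining the site, though its true occupancy remains open.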